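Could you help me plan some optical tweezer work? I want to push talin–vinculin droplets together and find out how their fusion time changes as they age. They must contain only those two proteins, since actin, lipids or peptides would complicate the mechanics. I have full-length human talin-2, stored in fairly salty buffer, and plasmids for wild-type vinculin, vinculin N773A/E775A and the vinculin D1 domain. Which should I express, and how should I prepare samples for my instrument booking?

Do some cloning before you book, because none of those three plasmids is likely to give you anything to trap. Add the tail changes K944Q, R945Q and K1061Q to your full-length N773A/E775A construct. Vinculin is held shut at two head–tail contacts, and it can gather closed talin into droplets only when both are broken. The double mutant deals with one. D1 binds talin but yields no droplets, probably because it cannot bridge dimers.

Express the fivefold mutant in bacteria, with a C-terminal SNAP–His tag for purification and labelling. Your talin-2 is the right partner, provided its dimerisation domain is intact. Talin-1 would give smaller droplets. Talin-2 E1772A boosts condensation if you need more material, although it does not condense by itself.

Combine the protein stocks first. Then dilute them into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), plus an oxygen scavenger. Your salty stock could suppress condensation, so calculate the carry-over and reduce the added KCl accordingly. As a first guess, test 1 to 6 µM of each protein at equal ratio, and pick a working concentration from the total droplet volume after one hour at room temperature.

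Before trapping, confirm that the objects are round, merge and regain fluorescence after bleaching. They should be absent with wild-type vinculin or when A50I is added to the mutant to block talin binding, and scarce with talin that cannot dimerise. If the main sample is empty, sequence the vinculin plasmid before trying extra methylcellulose.

Time every fusion from dilution and group measurements by age, since exchange slows as droplets mature. Report the results as properties of this mutant in this buffer. The need for both sets of mutations may differ in other buffers or in cells.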